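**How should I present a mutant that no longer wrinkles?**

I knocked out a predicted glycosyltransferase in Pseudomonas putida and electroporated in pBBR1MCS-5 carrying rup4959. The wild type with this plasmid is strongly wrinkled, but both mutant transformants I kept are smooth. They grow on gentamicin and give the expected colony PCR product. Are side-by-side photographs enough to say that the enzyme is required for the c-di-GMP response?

Not yet, because an inactive plasmid would produce the same photographs. Resistance shows that the marker works, and PCR shows that one stretch of DNA is present. Neither establishes cyclase activity. This matters because electroporation has been linked to rearrangements of pBBR1 carrying rup4959, a problem not seen with conjugation. That is only one group's observation, with no known rate, so test your own two clones.

1. Isolate their plasmids and send them for whole-plasmid sequencing alongside the original.
2. Grow the clones without gentamicin and screen for sensitive descendants. An extraction should confirm that they have lost the plasmid.
3. Return the original construct by triparental mating. You need overnight cultures, with suitable antibiotics, of the cured recipient (30°C), an E. coli donor (37°C) and a helper bearing pRK600 (37°C). Include your untransformed knockout, the wild type and vector-only controls.
4. For each cross, spin down a mixture containing roughly 0.75 mL per culture. Wash it, resuspend in 50 µL LB, and spot onto a 0.45 µm filter on nonselective LB agar for a night at 30°C.
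5. Shake the cells off into 10 mL M9 buffer. Plate a dilution series on LB with gentamicin (50–100 µg/mL) and nitrofurantoin (100 µg/mL), making sure that unmated parents cannot grow. Nitrofurantoin removes the E. coli, whereas the helper resists chloramphenicol.
6. Restreak no fewer than 50 exconjugants per strain under selection. After 48 hours at 30°C, count each morphology with a stereomicroscope and retain all types. Some backgrounds split, which two clones could easily conceal.

If wrinkling returns throughout, your first plasmids were probably defective. If colonies remain smooth with an intact construct, the cause is likely chromosomal. In that case, restore the glycosyltransferase gene and look for rescue. Your figure should show that complementation and the morphology counts together with the photographs.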